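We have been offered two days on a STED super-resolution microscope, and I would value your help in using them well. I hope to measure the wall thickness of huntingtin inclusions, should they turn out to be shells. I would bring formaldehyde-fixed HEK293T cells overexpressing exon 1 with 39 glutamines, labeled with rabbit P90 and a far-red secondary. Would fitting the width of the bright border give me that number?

Add mouse PHP9 alongside P90 before the session, using separate secondaries suited to STED. In confocal images of fixed HEK293T cells overexpressing your construct, PHP9 fills inclusions that P90 renders as rings. Finer resolution still shows only where antibody has bound, so you could measure a wall that does not exist.

Image both channels through the inclusion centers. If both show rings or PHP9 is weak, make no claim about the core and try another clone. If PHP9 fills the middle, abandon the hollow-shell model and report your fitted width as the thickness of P90 staining.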